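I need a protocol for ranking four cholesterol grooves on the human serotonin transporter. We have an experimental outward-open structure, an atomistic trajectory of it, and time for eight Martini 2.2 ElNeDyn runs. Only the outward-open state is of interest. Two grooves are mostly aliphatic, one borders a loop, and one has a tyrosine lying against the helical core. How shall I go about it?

People will object that an elastic network prevents the transport cycle, but I only want one state. My concern is the opposite, namely what it leaves loose. Fixing a structure at one level of detail doesn't fix the finer level, and a measurement made there can be reproducibly wrong while coarse checks look healthy.

For me the finer level is the side chains. The tyrosine could roll out into the bilayer over an unchanged backbone and considerably shift that groove's occupancy, most likely downward if it gets in the way. My best site might finish last.

So the protocol begins with a comparison against the atomistic structure. I'll list the bulky residues in and beside all four grooves, and record how far each outermost bead sits from a core backbone bead. A pilot of a few microseconds will show which ones move out and remain in lipid. Any that are also mobile atomistically stay free. The others that flip get a distance restraint at the reference value, from a correctly oriented restart to the end of production. I'll verify their orientations before ranking anything.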